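The job of an artificial membrane in nanopore recording is to block current. You form it across an oiled hole. Pure lipid seals happily with a mixture containing silicone oil, but a lipid-polymer blend can leak, possibly because of oil residue. You'd blame the polymer, when you had tested it under conditions chosen for something else.

Now take a problem in protein storage.

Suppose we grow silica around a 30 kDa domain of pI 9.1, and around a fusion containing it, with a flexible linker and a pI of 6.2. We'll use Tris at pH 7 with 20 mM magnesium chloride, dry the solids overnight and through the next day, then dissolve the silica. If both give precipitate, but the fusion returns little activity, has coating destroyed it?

Notice that an original and its altered version get the same treatment, and an alteration can shift what a material needs. Our fusion is the blend, and our buffer is the oil. We might report destruction of a protein that mostly never entered the solid. The chemistry differs, though, and simply leaving out the additive is unlikely to cure this one.

In plain Tris, a near-neutral protein can give essentially no filterable powder, basic domain or not, probably because it draws in silica poorly. Magnesium can give you precipitate while most protein stays behind. So try 50 mM glycine at pH 7.4, with no Tris or additives. Capture can be almost complete, although the evidence covers very few proteins. Run a millilitre each way for an hour, spin, and assay the supernatant and wash before you interpret any activity.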